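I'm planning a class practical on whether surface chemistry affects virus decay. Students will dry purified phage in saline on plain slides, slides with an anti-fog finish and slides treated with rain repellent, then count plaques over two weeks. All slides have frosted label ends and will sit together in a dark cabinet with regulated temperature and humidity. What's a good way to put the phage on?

Best answer: Changing classroom conditions are what most people would fret about, but your cabinet takes care of those. Look instead at the fact that your surfaces distribute liquid differently. The same quantity of anything makes a sparse layer over a large area and a dense one over a small area, so whatever depends on packing will vary even though everyone measured out the same amount.

Anti-fog finishes usually spread water, and rain repellent beads it. Since dried virus lasts longer on glass when densely deposited, matching drops would tilt the result towards the repellent slides. Your class could leave believing that the repellent's chemistry preserves phage.

Give every slide the same infectious units per wetted square millimetre, ignoring the size of the slide itself. Ideally, students would spread one dose and volume over one marked area, but try this first, as the liquid may retract on the repellent. If so, have them photograph 2 µL saline drops beside a ruler, measure the footprints, and prepare each suspension at target density × footprint / drop volume. Choose a target several logs above detection, and have them report the differing doses and drying times. Assign half the class a tenfold lower density on all three surfaces, so that the pooled data measure the density effect directly.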